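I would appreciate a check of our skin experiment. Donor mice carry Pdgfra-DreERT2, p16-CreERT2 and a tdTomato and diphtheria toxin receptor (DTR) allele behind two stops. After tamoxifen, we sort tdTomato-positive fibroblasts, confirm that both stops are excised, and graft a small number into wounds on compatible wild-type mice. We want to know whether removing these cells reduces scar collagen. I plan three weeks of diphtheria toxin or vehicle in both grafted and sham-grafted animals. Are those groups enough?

Yes, they are. An additional genotype matters when toxin is given to an animal whose broad driver has removed one stop throughout an abundant lineage. Slight leak through the other stop could then cause repeated cell death and fibrosis, which calls for a control carrying the broad driver and DTR, given tamoxifen and toxin.

Your recipients are wild type. Their own fibroblasts have no DTR allele, and the grafted cells have lost both stops and are all intended targets. The large population with one remaining stop stayed behind in the donors, so you can proceed as planned.

1. Randomize recipients among your four groups, balancing donor preparations across the grafted groups.
2. Keep wound size, injection timing and collection day the same.
3. Confirm that the grafted cells persist with vehicle and are depleted by toxin.
4. Score collagen blind, treating each recipient as one observation.
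5. Calculate the toxin-minus-vehicle difference in grafted mice, then subtract the same difference in sham-grafted mice to account for nonspecific toxin effects.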